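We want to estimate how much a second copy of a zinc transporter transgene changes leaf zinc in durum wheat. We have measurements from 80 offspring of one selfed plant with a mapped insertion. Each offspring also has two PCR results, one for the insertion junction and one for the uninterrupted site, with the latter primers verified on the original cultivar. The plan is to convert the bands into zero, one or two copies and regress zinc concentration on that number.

Plants with zero, one or two insertions have two, one or zero intact targets, respectively. All retain the other subgenome's homeolog. Any intact target can outcompete it, so a same-sized homeolog product may emerge only in homozygotes. Two-copy plants then enter the one-copy group, distorting the regression.

The product's identity therefore determines dosage. Sequence the uninterrupted-site band from two-band plants. Assign one copy for target-specific bases and, provisionally, two for homeolog-specific bases. If everything is on target and homozygotes are absent, suspect an abnormal insertion and estimate the effect using another event.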